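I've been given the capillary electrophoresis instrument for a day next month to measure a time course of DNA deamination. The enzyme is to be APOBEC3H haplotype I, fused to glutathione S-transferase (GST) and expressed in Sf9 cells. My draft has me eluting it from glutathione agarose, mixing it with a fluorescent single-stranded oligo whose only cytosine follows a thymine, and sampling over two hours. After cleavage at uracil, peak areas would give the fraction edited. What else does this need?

The enzyme supply needs changing first. This Sf9 fusion edits DNA while on glutathione beads, but its eluate has no detectable activity. I could spend my instrument day recording a flat line from a preparation that worked before I eluted it.

I'll leave it on washed beads, as a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. For each time point, I'll start with 18 µL of slurry and 2 µL of 1 µM oligo at 37°C. I'll stop each reaction with heat, spin out the beads, treat the liquid with uracil DNA glycosylase and then mild alkali, and desalt it for injection. Beads bearing the inactive E56A mutant will expose contaminating activity, and a uracil oligo will mark the product peak.

My rates will describe the immobilized fusion, since how closely it matches native enzyme is unsettled. Bound activity also fades at 4°C, so I'm scheduling the purification and reactions together, immediately before my instrument slot.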